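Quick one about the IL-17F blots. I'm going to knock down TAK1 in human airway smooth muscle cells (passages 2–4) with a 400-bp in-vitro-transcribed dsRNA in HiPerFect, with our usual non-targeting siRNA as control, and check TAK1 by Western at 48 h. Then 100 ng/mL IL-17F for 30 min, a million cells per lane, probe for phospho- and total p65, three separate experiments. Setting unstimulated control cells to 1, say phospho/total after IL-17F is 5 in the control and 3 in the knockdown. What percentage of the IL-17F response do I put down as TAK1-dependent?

The arithmetic would be a rise of 4 in the control and 2 in the knockdown, giving 50%. That assumes the knockdown cells also start at 1 and differ only in TAK1, so it's worth following the RNA through to the p65 signal.

Some of your 400-bp dsRNA may be diced into siRNAs against TAK1. In primary human cells, though, a duplex that long is also a strong viral mimic. It can engage TLR3 in endosomes and PKR, OAS and the RIG-I-like receptors in the cytosol, helped by any 5′ triphosphate left from transcription. Over 48 hours, you should expect interferon production, NF-κB activation, reduced translation, RNA degradation and probably some cell death. Your short non-targeting siRNA largely avoids these responses, so it doesn't control for them. Even a weaker TAK1 band could partly reflect general loss of protein synthesis.

This feeds directly into your readout. Some phospho-p65 may be there before IL-17F arrives, while feedback inhibitors such as A20 and loss of signalling proteins may blunt the new response. Loading a million surviving cells and dividing by total p65 corrects neither. If the knockdown baseline were 2, the IL-17F rise would be only 1, an apparent 75% loss, and you still couldn't assign that loss to TAK1. Effects of this size are entirely plausible with transfected long dsRNA.

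I wouldn't put down any percentage from this design, including 50%. Switch to two independent 21-nucleotide TAK1 siRNAs with a matched non-targeting control, and run each with and without IL-17F. Confirm the knockdown and check that an interferon-responsive transcript such as IFIT1 stays quiet. Then divide the IL-17F rise in knockdown cells by the rise in control cells, each measured from its own baseline, and subtract that from one. If you still get 1 to 3 against 1 to 5, you can report that TAK1 knockdown removes about 50% of the p65 response at 30 minutes.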